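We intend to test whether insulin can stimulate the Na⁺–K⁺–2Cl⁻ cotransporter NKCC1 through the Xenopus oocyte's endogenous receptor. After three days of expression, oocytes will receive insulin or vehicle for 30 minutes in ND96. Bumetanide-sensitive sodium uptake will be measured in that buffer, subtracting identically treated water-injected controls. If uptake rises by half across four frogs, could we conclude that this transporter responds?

Review: Experiments that enlist a cell's own receptor can be limited by the solution around it. For oocyte insulin responses, ND96's 2 mM K⁺ can mask a large effect, probably by lessening signalling, which is why urate transporters are better tested without it.

That approach requires a transporter that keeps working once K⁺ is gone. NKCC1 carries K⁺ inward with its sodium and chloride, so removing it would withdraw a substrate. Masking also produces false negatives, and would not explain the rise that you describe.

ND96 is therefore the right medium, and the conclusion would stand. Proceed as proposed, compare insulin with vehicle within each frog, and report that insulin increases NKCC1-mediated uptake in oocytes by about half under these conditions.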